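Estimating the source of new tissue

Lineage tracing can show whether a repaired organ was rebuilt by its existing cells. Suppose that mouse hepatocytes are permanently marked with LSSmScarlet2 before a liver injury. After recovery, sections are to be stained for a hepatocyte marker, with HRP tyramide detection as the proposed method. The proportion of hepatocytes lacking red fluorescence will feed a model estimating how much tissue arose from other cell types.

The model treats every dark hepatocyte as unmarked, so staining must preserve the reporter. The customary peroxidase block can destroy its fluorescence, even at 0.3% hydrogen peroxide for 15 minutes, and thereby create apparent evidence for another source of cells. Use a far-red conjugated secondary and omit the block. If amplification and blocking are both indispensable, read the lineage label with a validated antibody from a different host species than the marker antibody. Before fitting the model, verify on a pilot section that cells visible before staining, especially faint ones, are still detected afterwards.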